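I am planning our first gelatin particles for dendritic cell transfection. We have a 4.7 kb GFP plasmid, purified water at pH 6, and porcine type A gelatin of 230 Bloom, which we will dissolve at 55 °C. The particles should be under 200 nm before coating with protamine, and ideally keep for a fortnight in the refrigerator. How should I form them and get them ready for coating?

You are asking a heat-sensitive material to dissolve, assemble and then hold together. Each stage can favour a different temperature, because the shape that chains have on first contact may govern how tightly they pack.

The easy mistake would be to pipette plasmid into freshly dissolved gelatin. At 100:1 by weight, mixing at 55 °C gives a much wider spread and over twice the diameter of cooler mixing, and I would expect trouble at other ratios too. Gelatin may need its helical structure to condense DNA, though nobody has proved it. You would risk coating particles that were already too big.

Once the gelatin has dissolved, cool it to 37 °C and bring the plasmid to the same temperature. Start with 3 mg/mL gelatin, add an equal volume of 100 µg/mL DNA, and vortex flat out for a minute. Check size and zeta potential, adjusting the ratio if needed to stay slightly off neutrality. With the particles formed, heat becomes useful. Give them 30 minutes at 55 °C followed by 5 minutes at 0 °C, four times over, and then coat. Treated this way, they should hold their size for your fortnight at 4 °C with no chemical crosslinking.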